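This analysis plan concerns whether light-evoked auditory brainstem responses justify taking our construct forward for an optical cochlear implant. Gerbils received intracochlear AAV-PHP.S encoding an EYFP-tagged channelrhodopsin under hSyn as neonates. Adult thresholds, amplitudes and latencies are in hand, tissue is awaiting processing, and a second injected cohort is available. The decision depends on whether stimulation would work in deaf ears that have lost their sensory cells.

We will first establish which cells could respond to light, since most inner hair cells may express the opsin despite hSyn. Thin mid-modiolar sections sample too few to exclude this. We will therefore cut 220 µm sections perpendicular to the modiolus, preserving hair cell rows beside their neurons, immunostain them, and calculate positive over total cells for both populations in each turn. If hair cells are labelled, advancement will require comparing responses with ears whose hair cells were ablated with kanamycin. Neurons probably dominate the response, but that evidence is limited.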